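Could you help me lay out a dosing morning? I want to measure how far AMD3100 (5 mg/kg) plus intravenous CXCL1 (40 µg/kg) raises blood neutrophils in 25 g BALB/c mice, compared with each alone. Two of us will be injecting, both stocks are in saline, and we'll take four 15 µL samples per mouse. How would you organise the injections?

Repeated bleeding is what people generally query, but 60 µL in total is comfortable for mice of that size. Give your attention to the animals getting two treatments. Drugs can interact in ways that their separate records never reveal, and how closely one follows the other may decide the outcome.

With two saline stocks, it would be tempting to share a syringe, and that could wipe out your combination group. At your doses, simultaneous delivery can swiftly kill ordinary mice, for reasons still unknown. Results from other labs are inconsistent, so your strain needs checking.

Have one person give AMD3100 and the other follow with CXCL1 20 minutes later, timing each mouse individually. Mice have tolerated that interval. The comparison groups get vehicle in the empty slot. Begin with a few animals, agree humane endpoints, and stay with them after the second injection, stopping if they are distressed. Use your samples for baseline and hours one, two and three, and look for healthy mice with a roughly additive peak of 10 to 14 times baseline.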